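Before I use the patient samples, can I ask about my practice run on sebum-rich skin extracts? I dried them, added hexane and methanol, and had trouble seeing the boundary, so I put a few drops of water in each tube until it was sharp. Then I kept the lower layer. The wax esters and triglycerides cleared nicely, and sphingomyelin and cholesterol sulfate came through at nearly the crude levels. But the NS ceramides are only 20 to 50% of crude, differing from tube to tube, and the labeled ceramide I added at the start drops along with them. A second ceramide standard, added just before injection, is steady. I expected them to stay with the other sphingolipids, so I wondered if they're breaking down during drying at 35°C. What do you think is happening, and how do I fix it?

The ceramides are almost certainly going into the hexane because of the added water. NS ceramides are much less polar than sphingomyelin or cholesterol sulfate, so wet methanol holds them poorly. A drop or two per mL can be enough to lose half, and uneven drops would explain the scatter. Drying at 35°C should not harm them, and your steady second standard argues against ion suppression.

To confirm it, analyze an upper layer for the labeled ceramide. If those are gone, split a practice extract into drying only, partition without water and partition with water, keeping both layers. Should drying alone cause a loss, suspect incomplete redissolution and sonicate in 2:1 chloroform/methanol.

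For the next run, use fully dried extracts with 2 mL hexane and 1 mL fresh, water-free methanol. Sharpen the boundary by chilling and spinning for five minutes at 4°C, then collect while cold. A spare tube with a little Sudan dye helps you learn where the interface sits. Back-extract the hexane twice with hexane-saturated methanol and pool the lower layers, accepting more fat carryover. If too much comes through, try one accurately measured batch of methanol with 2% water for all tubes. That costs some ceramide, so check the balance on your skin extracts.

Before using patient material, look for about 80% recovery with a CV below 15%. Ordinary ceramides tend to be lost similarly across chain lengths, but check skin's longest ceramides and acylceramides separately, since your labeled standard may not track them. If they remain low, use silica or aminopropyl SPE instead.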